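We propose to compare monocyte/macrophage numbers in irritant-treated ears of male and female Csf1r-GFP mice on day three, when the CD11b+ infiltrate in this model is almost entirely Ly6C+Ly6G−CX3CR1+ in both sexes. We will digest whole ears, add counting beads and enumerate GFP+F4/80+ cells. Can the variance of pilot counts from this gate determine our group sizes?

Unequal acquisition volumes would be the usual objection, but your beads correct for them.

You are also letting markers stand for identity, which inflates counts whenever something else shares them. Resident staphylococci in mice, for example, can be mistaken for an administered strain of the same sequence type. In inflamed skin, late-arriving Ly6G+ cells, probably not monocyte-derived, can be GFP+, F4/80+, CD68+ and mononuclear, and it takes Ly6G/Ly6C staining to distinguish them. Their fluctuations would then enter your variance.

However, they must be present in appreciable numbers, and your infiltrate is Ly6G− and CX3CR1+ in both groups on the relevant day. Keep the proposed gate, and calculate group sizes from its variance between mice.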